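Fluorescent reporters are designed to rank gene-silencing hairpins: the better a hairpin attacks the attached target, the dimmer the cell. However, long targets can understate silencing, particularly far from the fluorescent gene. Continued translation after cutting, or altered RNA folding, may be responsible.

Counting chromosomes from Hi-C, which records DNA contacts, has a comparable weakness. Using every read overestimates the inactive X, possibly because its distinctive folding yields more recoverable internal contacts. In each assay, physical arrangement seems to influence a number attributed to something else.

**Worked case**

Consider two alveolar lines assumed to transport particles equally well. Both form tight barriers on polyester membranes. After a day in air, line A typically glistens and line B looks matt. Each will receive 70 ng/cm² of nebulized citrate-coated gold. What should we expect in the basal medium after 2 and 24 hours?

The cultures may differ in arrangement too, which can separate scores even when abilities are equal. Here arrangement means the depth of surface liquid, and A's sheen hints at more. If total depths were 70 and 20 µm, starting concentrations, calculated as 10 × dose / depth, would be 10 and 35 µg/mL. With farther to travel as well, A's gold would probably lag at 2 hours, falsely suggesting slower cells, and might catch up by 24.

Appearance cannot establish depth, so measure it at exposure time on ten unrinsed spares per line. Multiply the pipetted volume in µL by 10 and divide by area in cm² to obtain µm, using confocal imaging below 10 µm. Add the nebulized depth. At both harvests, collect two apical rinses separately from cells and basal medium, and check whether A's missing gold is still in its liquid.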